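Dear colleague,

Seeing blistered membranes on BeHAPe cells, a human line used for electrical recording, you might hastily decide that the culture is sick. Yet fresh medium and forceful pipetting bring on the blisters, probably because a stray mutation makes the line fragile. What looks like a cell's usual condition can be its reply to being handled.

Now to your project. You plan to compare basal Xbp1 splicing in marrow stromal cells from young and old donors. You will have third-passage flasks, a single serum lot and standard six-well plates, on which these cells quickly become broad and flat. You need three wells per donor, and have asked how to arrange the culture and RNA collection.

Any resting measurement that follows a transfer risks capturing that reply. Your counterpart to the pipetting is replating, and your counterpart to the blisters would be extra splicing. Basal activity could read high, and a difference in spreading could masquerade as an effect of age.

For your cells this is only a suspicion. In MC3T3-E1 bone cells, however, passaging alone induces splicing that crests near six hours and resolves by 24. It follows spreading and occurs even without trypsin, so gentler detachment is unlikely to be your answer.

First sample untreated wells from both age groups at 3, 6, 9 and 24 hours, in three independent runs, against subconfluent cultures undisturbed for 48 hours. Then seed every donor at least a day before collection, or longer if either group settles slowly, keeping the surface and interval identical.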